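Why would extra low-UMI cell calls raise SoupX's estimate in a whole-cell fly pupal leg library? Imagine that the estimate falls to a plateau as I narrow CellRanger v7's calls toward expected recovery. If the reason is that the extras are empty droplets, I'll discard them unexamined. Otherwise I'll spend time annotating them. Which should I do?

Droplets collect ambient RNA, CellRanger selects barcodes, and SoupX estimates contamination from that selection. It follows that changing the selection can change the estimate, but the reasoning goes no further. The extras may be empty droplets or damaged cells, neither of which has been shown, and could include real RNA-poor cells.

So examine them. If they have distinct markers, first try keeping them while estimating from confident cells. If they have none, set `--force-cells` to about 1.2 times expected recovery, high enough to leave the low-UMI peak visible, then threshold that peak away.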